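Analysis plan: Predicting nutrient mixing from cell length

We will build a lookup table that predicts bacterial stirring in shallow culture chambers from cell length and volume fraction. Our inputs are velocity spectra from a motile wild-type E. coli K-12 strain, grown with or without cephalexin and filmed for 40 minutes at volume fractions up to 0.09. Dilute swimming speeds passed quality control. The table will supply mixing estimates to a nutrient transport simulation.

We will first test both preparations for aggregation by microscopy after 40 minutes at 0.09. Cephalexin elongation can markedly enhance Antigen 43 adhesion, which dilute quality control misses and our table would mislabel as a length effect.

Dispersed preparations will be accepted. Clumping through this adhesin will trigger new recordings of both lengths in Δflu. That strain qualifies only if it reproduces parental collective motion and chemotaxis when untreated, and stays dispersed and normally motile when elongated. At matched volume fraction, the table will allow flow to weaken or remain unchanged with length.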